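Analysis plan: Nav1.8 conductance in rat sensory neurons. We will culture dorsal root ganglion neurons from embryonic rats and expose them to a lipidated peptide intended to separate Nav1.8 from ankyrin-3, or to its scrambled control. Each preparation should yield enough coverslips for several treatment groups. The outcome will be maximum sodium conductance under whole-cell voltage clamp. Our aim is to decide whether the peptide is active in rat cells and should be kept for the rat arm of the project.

The design will include cAMP stimulation before recording. In embryonic mouse sensory neurons, this kind of disruption leaves conductance apparently normal without stimulation, yet lowers it by about a third after cAMP. A rat experiment confined to unstimulated cells could therefore misclassify an active peptide.

Each preparation will be divided into four groups, with peptide and scramble each tested with and without stimulation. All will receive their assigned peptide at 30 µM for 24 hours. The two stimulated groups will then receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before patching. We will record in 500 nM tetrodotoxin to leave mainly Nav1.8 current, always running the matching scrambled group on the same day.

For each stimulation condition, we will calculate the percentage reduction as 100 × (1 − mean peptide conductance / mean scramble conductance). The main analysis will compare those two percentages. A clearly greater reduction with 8-Br-cAMP will mean that unstimulated recordings understate the peptide's activity in our cultures. Capacitance will be reported for every group, since it can rise in stimulated, peptide-treated cells and inflate a reduction expressed per picofarad.

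Can we count on stimulation to expose an effect? In embryonic mouse cultures, the dependence on cAMP is dependable, and the doses and times above work. It is not established for rat neurons, so here stimulation is something to try, and the four-group design is the check on it. We will not assume that the size of the mouse effect carries over.

If cAMP clearly enlarges the reduction, later rat experiments will use stimulation routinely. If the same clear reduction appears in both conditions, unstimulated recording will be sufficient. We will make no decision to drop the peptide until the stimulated groups have been analyzed.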